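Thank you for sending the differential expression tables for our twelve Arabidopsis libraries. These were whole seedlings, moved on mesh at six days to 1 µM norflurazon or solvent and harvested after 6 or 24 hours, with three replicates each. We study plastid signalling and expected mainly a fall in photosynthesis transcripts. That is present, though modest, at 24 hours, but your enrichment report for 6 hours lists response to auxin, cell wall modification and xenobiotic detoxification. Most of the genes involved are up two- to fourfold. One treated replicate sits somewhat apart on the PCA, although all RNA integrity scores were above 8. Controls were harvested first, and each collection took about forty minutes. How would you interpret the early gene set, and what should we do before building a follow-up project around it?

I would provisionally read detoxification as a response to norflurazon as a foreign chemical. The auxin and wall genes may be a real drug effect, since blocking its target, phytoene desaturase, can temporarily raise root auxin within hours. That is better established for fluridone, and whole seedlings would dilute a root signal. Treatment is also confounded with collection order, and forty minutes of clock time, dim bench light or plates lying flat can shift such genes. These libraries cannot separate the two explanations.

Before committing, I would do the following:

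1. Plot the genes by replicate and harvest order, and reanalyse without the outlier as a sensitivity check. Good RNA integrity does not exclude handling differences.
2. Compare the list with published auxin, circadian, shade, touch and xenobiotic responses. Many SAURs and XTHs would fit auxin, timing or handling.
3. Repeat the 6-hour experiment with four replicates, alternating treatments and staggering transfers to equalise exposure. Take plates from the chamber singly and freeze roots and shoots separately within a minute. Run qPCR on about eight candidates, including IAA19, with CCA1 for timing, TCH3 for handling and a 24-hour LHCB positive control. If auxin genes rise in roots, measure root IAA at 8 to 24 hours.
4. Test surviving candidates with fluridone, which also blocks phytoene desaturase, and lincomycin, which blocks plastid translation. Responses to all three suggest plastid signalling, to both bleaching herbicides alone suggest carotenoid dependence, and to norflurazon alone suggest a compound-specific effect.

If the early set disappears, build on the 24-hour response and add a 48-hour sample, since established green tissue responds slowly.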